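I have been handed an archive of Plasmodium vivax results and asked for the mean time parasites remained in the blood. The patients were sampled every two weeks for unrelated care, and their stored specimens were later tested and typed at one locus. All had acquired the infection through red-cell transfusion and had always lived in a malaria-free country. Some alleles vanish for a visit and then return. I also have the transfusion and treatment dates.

One locus cannot distinguish a continuing infection from a relapse of the same genotype. Where both are possible, models tend to fragment long infections, and I would read the duration as a lower bound. These patients, however, were infected by transfusion. Dormant liver stages come only from sporozoites, so nobody here can relapse. A returning allele means that blood infection persisted undetected.

I will fit the ordinary duration model with imperfect detection, start each infection at transfusion, and censor at treatment. Then I will report the mean with its usual two-sided interval.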